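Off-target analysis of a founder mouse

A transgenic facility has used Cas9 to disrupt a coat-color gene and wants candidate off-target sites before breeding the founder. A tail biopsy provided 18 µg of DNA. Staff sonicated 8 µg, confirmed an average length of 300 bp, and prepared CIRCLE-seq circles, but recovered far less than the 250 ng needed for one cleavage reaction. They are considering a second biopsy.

The remaining 10 µg may suffice if it is fragmented enzymatically. A second biopsy processed as before would probably suffer the same losses. Correct length does not ensure good yield, because each fragment must also accept an adapter at both ends. Sonication may impair this, although the mechanism is unproven.

First move the DNA into EDTA-free buffer to avoid inhibiting the enzymes. Using spare tail DNA from the same extraction procedure, find the digestion time that gives 300 bp with KAPA HyperPlus or a similar kit. Digest 3.5–4 µg of founder DNA and complete the usual circle preparation. When the change works well, this amount supplies roughly one reaction.

Then calculate recovery as circle mass divided by input mass, and apply this formula, counting controls as reactions:

Required input = 250 ng × number of reactions ÷ recovery.

Another biopsy is justified only when the answer exceeds the available DNA. The size of the benefit rests on little evidence and may differ between laboratories, so always use locally measured recovery.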